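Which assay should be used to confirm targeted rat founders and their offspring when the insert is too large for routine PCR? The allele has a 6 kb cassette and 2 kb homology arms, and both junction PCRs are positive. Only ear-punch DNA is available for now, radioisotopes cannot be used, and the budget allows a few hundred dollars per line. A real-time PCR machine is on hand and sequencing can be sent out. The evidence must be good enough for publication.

Use copy-number qPCR together with sequencing of overlapping long-range PCR products. Both work on ear-punch DNA and should fit your budget. Positive junction PCRs alone cannot exclude tandem copies or additional random insertions.

1. Purify the DNA on a column or with a gentle salt precipitation, since crude lysates perform poorly in both assays.
2. Amplify the allele as two overlapping pieces of about 5 to 6 kb, each running from outside a homology arm into the cassette. Use a long-range polymerase and 50 to 100 ng of DNA. Send the products for nanopore amplicon sequencing, usually tens of dollars each, and check doubtful bases by Sanger.
3. Run qPCR for the cassette, ideally at two positions, against a two-copy autosomal reference. Use 10 to 20 ng per well in triplicate or quadruplicate, with efficiencies of 90 to 110%. A known single-copy animal is the best calibrator. With or without one, also assay a sequence within each homology arm against wild-type rats: correct targeting leaves two copies, while extra donors carrying that arm give three or more. So would a duplication that kept a normal copy beside the targeted one, which cassette counts and junction sequences can miss.
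4. Test for plasmid backbone or viral vector sequence, as appropriate, and sequence the untargeted allele for indels if you used a nuclease.
5. Breed founders to wild types and do the definitive tests on individual F1 animals, because founders are often mosaic. A correct heterozygote has one cassette copy, two copies of each arm, no backbone and the expected sequence throughout.

Establish each line from a validated F1, after which a three-primer PCR is enough for routine typing. For publication, show the allele map, sequence coverage, copy numbers and transmission.

If qPCR gives ambiguous values, send the DNA for droplet digital PCR, which separates copy numbers more cleanly. If you suspect a rearrangement or a reviewer wants more, use a digoxigenin Southern blot or Cas9-targeted nanopore sequencing once F1 tissue can supply micrograms of intact DNA.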